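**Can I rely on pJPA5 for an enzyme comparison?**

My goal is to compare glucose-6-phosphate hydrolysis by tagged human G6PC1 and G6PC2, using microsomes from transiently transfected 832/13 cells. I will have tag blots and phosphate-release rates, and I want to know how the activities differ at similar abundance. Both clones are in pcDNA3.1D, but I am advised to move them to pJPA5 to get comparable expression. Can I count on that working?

**Best answer**

Yes. For this human pair in these cells, pJPA5 closes the gap. It raises G6PC2 a great deal and G6PC1 modestly, leaving them at about the same level, and it makes G6PC2 activity detectable in microsomes. Why it works has not been established, but you can use it without knowing.

Staying with pcDNA3.1D would undermine your comparison, because that vector limits G6PC2 much more than G6PC1. A low rate would mix scarce enzyme with slow catalysis, and you might give up on G6PC2 as impossible to assay.

Here is what to do.

1. Transfer both coding sequences to pJPA5 with their present tags. This is the step that matters most.
2. Prepare a catalytically dead mutant that expresses normally. It shows whether an increase in phosphate release requires a working enzyme.
3. Transfect the two enzymes, the mutant and an empty-vector control in parallel, and prepare all the microsomes in the same way.
4. Blot dilutions of the material you will assay. Quantify unsaturated bands and correct for loading, since equal DNA does not guarantee equal protein.
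5. Match the measured enzyme levels. If they need fine adjustment, change the plasmid dose. Using a different vector for each enzyme is also legitimate, because it is the protein amounts that must agree.
6. Measure phosphate release under identical conditions, over a period in which it is linear with time. Subtract the control-cell rate from each reading, and compare the dead mutant with that background.

Expect G6PC1 to remain far more active even when the bands look alike. That does not mean the vector change has failed. Go ahead with pJPA5, and report the ratio of background-subtracted rates as the difference in activity at matched abundance in your assay.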